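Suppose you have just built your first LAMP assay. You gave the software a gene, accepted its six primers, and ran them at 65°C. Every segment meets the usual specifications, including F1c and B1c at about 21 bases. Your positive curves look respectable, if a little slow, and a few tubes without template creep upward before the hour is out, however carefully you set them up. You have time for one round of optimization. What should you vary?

Most of you would nudge a primer by a base or two while keeping those segments melting near 65°C. But think about what F1c and B1c do. Each ends up pairing with a stretch of its own strand to close a loop. Your calculator assumes two molecules finding each other in solution, so it probably asks for more bases than the fold needs, and those extra bases may help primers tangle. The better assay often lies down at 12 to 17 bases, where nudging will never take you.

So build a ladder. Freeze F2, B2, the outer primers and the loop primers. Remove bases from the 5′ ends of F1c and B1c together, since shortening just one may leave more background. Work out a nearest-neighbor Tm for each stem by itself, remembering that programs differ by a few degrees. Your four rungs are about 17 bases at 57°C, 15 or 16 at 52°C, 14 at 47°C, and 12 at 40°C. Give AT-rich stems a little more length. Yes, I said forty! Some sets only go quiet around there. At ten bases, though, expect a slower reaction. A conventional pair is optional if you have room.

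Before ordering, examine the whole FIP and BIP closely for dimers, because no other primers in the tube are as long or as concentrated. Then run replicate positives and blanks for ninety minutes, on every rung, since neither speed nor background follows a smooth trend.

Judge each pair by its worst blank. Minimal signal is best, then weak signal at the end, then amplification after forty-five minutes, and finally amplification before that. Within the best category you reach, pick the quickest pair, even if a dirtier one beats it. If nothing is clean, find another target site.

Finally, these numbers have a narrow evidence base, another enzyme or temperature may move them, and they promise nothing about detection limit. Challenge your winner with about twenty negatives and a dilution series in real sample material. On a gel, look for the ladder of true product, and be suspicious of a smear.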